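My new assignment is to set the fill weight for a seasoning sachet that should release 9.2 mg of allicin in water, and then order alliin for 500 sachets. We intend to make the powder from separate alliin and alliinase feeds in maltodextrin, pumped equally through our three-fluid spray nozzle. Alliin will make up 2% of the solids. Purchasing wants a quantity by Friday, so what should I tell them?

Most people would tuck the enzyme into the inner channel and size the sachet from theoretical yield. That would leave my sachets over a fifth short, below about 7.4 mg each. I couldn't make it up with a dose of fresh alliinase either, because powder made that way is missing usable alliin.

So I have to fix the plumbing before doing the sums. With alliin inside and alliinase outside, this system does reach theoretical yield. I'll specify 2.5 mL/min per channel, 3% w/w maltodextrin, a 1:10 enzyme-to-alliin mass ratio, a 120 °C inlet and an outlet of 50 °C at most.

Now I can use 0.46 mg of allicin per mg of alliin. Each sachet needs 9.2 ÷ 0.46 = 20 mg of alliin, which at 2% means 1.0 g of powder. The sachets must be moisture-tight, since a week in very humid air destroys most of the yield.

I'll set a 1.0 g fill of enzyme-outside powder and request 10 g of alliin and 1 g of alliinase, plus our usual allowance for uncollected powder.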